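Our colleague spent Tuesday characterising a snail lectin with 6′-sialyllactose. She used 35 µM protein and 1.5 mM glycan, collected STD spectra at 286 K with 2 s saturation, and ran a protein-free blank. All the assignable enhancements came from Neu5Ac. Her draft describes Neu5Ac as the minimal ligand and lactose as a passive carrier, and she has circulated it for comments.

Saturation transfer in D2O reveals nonexchangeable protons close to the protein, so a sugar can make important contacts without giving an assignable signal. Hydroxyl hydrogen bonds are not seen directly, and many galactose protons overlap. An apparently silent neighbour can provide around a third of the contact surface and be necessary for detectable binding. Evidence on how frequently this occurs is thin, but the word "passive" needs a test.

She should repeat her exact conditions with 2-O-methyl-α-Neu5Ac and with 3′-sialyllactose, keeping 6′-sialyllactose as the positive control. Her minimal ligand stands if both new compounds bind. Should neither bind, galactose and the α2,6 linkage probably belong in the motif. Losing only the methyl glycoside points to extra contacts that survive a change of linkage, while losing only the 3′ isomer points to a clash.

An affinity measurement would check the interpretation and catch any tight binder that STD misses. Until then, the draft should say that transfer was detected only to Neu5Ac and identify the overlapped protons as undetermined.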